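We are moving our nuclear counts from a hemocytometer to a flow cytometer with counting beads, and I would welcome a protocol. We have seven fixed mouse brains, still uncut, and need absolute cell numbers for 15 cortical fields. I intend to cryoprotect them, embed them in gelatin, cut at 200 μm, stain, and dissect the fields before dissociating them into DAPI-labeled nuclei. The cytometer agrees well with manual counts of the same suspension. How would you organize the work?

Set aside one hemisphere from every mouse before you section anything. Cutting and dividing cortex this way can leave the summed counts roughly 25-30% short, even if you skip washes and collect every visible fragment. Beads added to a suspension cannot register material lost before it was made, and neither can a manual count of that suspension. Calculating blade damage will not rescue you, since it explains only a few percent.

1. Dissect the cortex whole from the reserved hemisphere, homogenize it, and count it with the gates and bead procedure you will use for the fields.
2. Section the other hemisphere and pool its pieces by field. Together, the fields must cover the same territory as the intact cortex, with white matter treated identically, or anatomical differences will look like loss.
3. Homogenize each field in a known volume, such as 500 μl containing DAPI. Draw the counting aliquot straight from the homogenizer and account for any dilution.
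4. Calculate F = intact total / sum of field counts for each mouse.
5. Multiply that mouse's fields by its F, and only then average across animals. Report raw counts and factors alongside the corrected values.
6. Check that the factors are similar across mice, and compare your intact totals with independent counts using the same anatomical definition. The corrected sums will match the intact totals automatically, so that is no test.

You are assuming that the hemispheres are symmetric and that all fields and cell types lose the same proportion. Each field's percentage stays unchanged, and selective loss remains uncorrected.

I would expect F near 1.4, but the evidence for that value is narrow. If your controls become unusable, borrow it, label the results as estimates, and allow at least 1.25-1.6. Recalibrate if you change the thickness or dissect more coarsely, and never apply it to the cortices you homogenized whole.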